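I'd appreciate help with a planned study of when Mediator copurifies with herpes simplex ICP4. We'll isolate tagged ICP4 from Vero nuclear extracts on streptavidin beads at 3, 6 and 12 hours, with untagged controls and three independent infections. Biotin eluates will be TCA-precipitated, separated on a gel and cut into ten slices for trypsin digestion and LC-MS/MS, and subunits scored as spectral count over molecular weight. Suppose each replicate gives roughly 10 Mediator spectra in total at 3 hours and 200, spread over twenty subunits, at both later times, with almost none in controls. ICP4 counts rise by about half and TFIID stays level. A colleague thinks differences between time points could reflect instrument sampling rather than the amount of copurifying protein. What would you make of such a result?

A mass spectrometer selects peptides for fragmentation partly by chance, so spectral counts fluctuate by roughly their square root, often somewhat more. That means about 10 ± 3 against 200 ± 14. Sampling could decide whether an individual subunit is seen at 3 hours, but it cannot plausibly produce a twentyfold difference in the total across three independent infections. Level TFIID also argues against deeper sampling of the later runs, and correcting for the extra ICP4 still leaves a roughly thirteenfold rise in counts.

With the controls nearly empty, I would conclude that little Mediator copurifies with ICP4 at 3 hours and much more does at 6 and 12, whereas TFIID is associated throughout.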